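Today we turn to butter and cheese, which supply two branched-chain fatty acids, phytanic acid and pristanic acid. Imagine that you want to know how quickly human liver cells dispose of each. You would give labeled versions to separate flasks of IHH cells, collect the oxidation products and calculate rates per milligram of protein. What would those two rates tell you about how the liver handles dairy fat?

That depends on whether your cells have PEX7. Phytanic acid must first be shortened by α-oxidation, and the hydroxylase for that job carries a PTS2 signal, which PEX7 recognizes for import into peroxisomes. IHH cells can lack this receptor. They then oxidize phytanic acid poorly while β-oxidizing pristanic acid normally, and you could mistake a fault in your culture for a property of liver. Even catalase stays punctate, because it travels by the PTS1 route.

Nobody can yet say how far this extends beyond a single IHH-A5 stock. So before buying substrate, put your IHH cells and HepG2 cells on coverslips and stain both for catalase and peroxisomal thiolase, a PTS2 protein. HepG2 shows you what imported thiolase looks like.

If both proteins form dots in your IHH cells, import is probably intact, and you can continue once their α-oxidation checks out against HepG2. If catalase forms dots while thiolase fills the cytosol, change cells. Control skin fibroblasts would work, but your question concerns liver, so choose HepG2.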